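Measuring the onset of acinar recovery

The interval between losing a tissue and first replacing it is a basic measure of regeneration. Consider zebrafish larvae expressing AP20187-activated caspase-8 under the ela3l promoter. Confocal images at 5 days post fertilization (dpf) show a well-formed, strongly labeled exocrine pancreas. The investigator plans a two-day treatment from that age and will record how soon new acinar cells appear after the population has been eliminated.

The proposed exposure coincides with rapid developmental proliferation. Roughly a twentieth of the tissue will persist, probably through late transgene activation, and its prompt regrowth will shorten the apparent interval. Treat after proliferation declines, using 5 µM AP20187 at 7–9 dpf. Verify that acinar nuclei, including EdU-labeled ones, are virtually absent 2–4 days after washout. Expect a pause of about four days before recovery, apparently from ela3l-negative progenitors, although that origin awaits lineage tracing. Volume at day 8 cannot establish completeness, because the two schedules converge by then.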